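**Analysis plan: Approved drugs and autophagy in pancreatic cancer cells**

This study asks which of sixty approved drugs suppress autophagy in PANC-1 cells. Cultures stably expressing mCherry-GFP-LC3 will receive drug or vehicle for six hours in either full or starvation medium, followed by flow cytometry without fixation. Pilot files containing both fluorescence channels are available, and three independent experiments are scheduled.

An analysis based only on GFP/mCherry could label true inhibitors inactive. Ongoing flux can remove nearly as much red signal as green within six hours, so blocking it can raise both relative to vehicle while barely altering their ratio.

We will therefore use two endpoints. Every condition will also be applied to a line expressing mCherry-GFP without LC3, to correct for nonspecific fluorescence changes. For each channel and line, F will be the drug well's median divided by the vehicle median for the same plate and medium. R will equal F(LC3 line) / F(control line).

The endpoints will be autolysosome formation, 1 − R(GFP), and degradation, 1 − R(mCherry). Negative scores beyond the vehicle variation of the three experiments will flag inhibition. Fed and starved cultures will be analysed separately, since drug effects can reverse. Hits will undergo LC3 immunoblotting with and without bafilomycin A1.

Because findings differ among laboratories, we will first run a starvation time course to check that both signals decline beyond replicate noise in this line.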